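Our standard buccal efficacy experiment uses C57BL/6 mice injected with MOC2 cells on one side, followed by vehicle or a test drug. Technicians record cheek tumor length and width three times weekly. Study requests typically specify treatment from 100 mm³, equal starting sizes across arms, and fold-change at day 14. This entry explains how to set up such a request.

Image every mouse before assigning treatment. Small buccal tumors sit inside muscle, and calipers can read about 100 mm³ when almost none is present. Duplicate or blinded readings share this bias, so they cannot support enrollment, balancing or fold-change.

1. **Acquire cone-beam CT without contrast.** Use 0.2 mm voxels and five mice per scan, which takes about as long as calipers.
2. **Align each head automatically.** Threshold teeth and bone for landmarks, straighten the head, and register it to its reflection. Hand contours vary because tumor resembles neighboring tissue.
3. **Calculate the excess volume.** Subtract the healthy side, filter the excess-thickness map, and sum it, correcting for voxel sizes altered by warping. The tumor must be one-sided, since the other cheek is the reference.
4. **Check the output.** Examine overlays for misalignment, rescan repositioned mice to estimate error, and measure tumor-free cheeks blind with both methods to establish detection floors.
5. **Set eligibility above the imaging floor.** Reconsider the requested size, because CT may reach 100 mm³ considerably later than calipers do.
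6. **Randomize within blocks of imaged volume.** Equal caliper means can disguise unequal arms.
7. **Keep imaging, and take ratios only between scans.** Baselines must be well above rescan error, or noise will dominate the ratio.
8. **Plot caliper minus CT volume against size whenever you have both.** Agreement on one day may not last.

If imaging is unavailable, randomize on a preset day after implantation and omit fold-change. Analyze later absolute volumes or time to a large threshold, and exclude no mouse on a small reading. Keep treatment and past values from the measurer, because expectations pull readings along.

This guidance rests on narrow evidence, so use step 4 to check it locally and apply no conversion factor. CT is more repeatable, but its absolute accuracy is unconfirmed, and the fallback is untested. Do not extend this entry to flank tumors.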